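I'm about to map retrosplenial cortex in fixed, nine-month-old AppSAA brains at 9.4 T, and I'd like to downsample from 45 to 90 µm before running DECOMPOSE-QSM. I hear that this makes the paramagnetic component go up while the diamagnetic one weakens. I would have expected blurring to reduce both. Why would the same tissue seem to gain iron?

That shift does occur, but its cause is unsettled. Bigger voxels may dilute small, mainly diamagnetic plaques and undersample their fields. Alternatively, the processing may react to voxel size, lower noise or truncation ringing.

Crop k-space to 90 and 135 µm for both plaque-bearing and plaque-free cortex, repeat the entire pipeline, and compare identical regions with the originals. A much smaller shift without plaques points to plaques, while a similar shift suggests processing or other tissue structure. Either way, use one voxel size and pipeline for every group.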